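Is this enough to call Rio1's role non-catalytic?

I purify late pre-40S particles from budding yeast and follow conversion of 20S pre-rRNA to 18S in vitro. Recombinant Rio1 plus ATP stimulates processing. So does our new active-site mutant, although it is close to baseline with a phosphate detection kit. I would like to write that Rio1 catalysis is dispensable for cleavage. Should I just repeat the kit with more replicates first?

More replicates won't help, because the kit can miss a single turnover. Your mutant might split ATP, trigger processing and never release the products. Human RIOK1 D324A, also called kinase-dead, appears to sit on matured 40S subunits holding ADP and a phospho-aspartate. That is inferred from cryo-EM density, and your allele needs its own test.

Start with particles that are still largely uncleaved. For each protein, run buffer, ATP and AMP-PNP, trying 1 mM nucleotide for one hour. Compare 18S/(18S + 20S) with buffer. If the non-hydrolysable analogue works, you have evidence that binding is enough. If it doesn't, the question stays open, as it may fit the site badly.

Then replace the kit with a single-turnover reaction containing particles and alpha-labelled ATP. Denature before separating nucleotides so that trapped ADP shows up, and include a control without Rio1. Separately, blot re-pelleted particles for Rio1 relative to a core protein. Retention on finished subunits suggests a release defect.

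Today you can write: "The mutant supports cleavage, suggesting that repeated ATP turnover is unnecessary."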